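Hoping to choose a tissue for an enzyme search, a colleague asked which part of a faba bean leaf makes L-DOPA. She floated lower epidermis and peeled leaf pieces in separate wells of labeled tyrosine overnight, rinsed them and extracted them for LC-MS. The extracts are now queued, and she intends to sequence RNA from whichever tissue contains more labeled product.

A weak epidermal signal would settle nothing. Lupin epidermis produces alkaloids yet loses almost all of them within hours of isolation in medium. Faba bean may differ, so she should compare unlabeled L-DOPA in fresh and floated peels. The safer design feeds tyrosine through a whole leaf's petiole, with peeling and freezing left until harvest. Several harvests across a day would show which tissue leads in both amount and percentage of labeled L-DOPA. She should also measure labeled tyrosine to check delivery and image early samples by mass spectrometry, since feeding alone cannot exclude import.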